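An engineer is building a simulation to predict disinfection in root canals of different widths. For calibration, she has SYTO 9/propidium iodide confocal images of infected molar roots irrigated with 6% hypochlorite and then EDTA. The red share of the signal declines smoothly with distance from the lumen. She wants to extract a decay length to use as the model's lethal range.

Hypochlorite followed by EDTA is the telling detail, since this sequence can make even uninfected dentin fluoresce red. As irrigant travels outward, both killing and matrix damage diminish. Thus red(x) = dead bacteria(x) + stained matrix(x), and the fitted length may describe erosion while the red share overstates lethality.

The effect is not widely confirmed, so measure the matrix term in bacteria-free roots irrigated and imaged identically. Keep hypochlorite out of all preparatory steps. Fit only cell-shaped signal inside tubules that is essentially absent from those roots, or else calibrate against culture.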